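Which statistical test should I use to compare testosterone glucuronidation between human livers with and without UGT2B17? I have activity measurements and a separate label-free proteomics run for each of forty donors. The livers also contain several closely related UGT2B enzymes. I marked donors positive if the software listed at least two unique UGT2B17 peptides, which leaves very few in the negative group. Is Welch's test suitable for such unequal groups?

Check your groups before choosing a test. Livers lacking the gene can yield several weak "unique" peptides, and counting them as positive would distort your comparison.

Using only UGT2B17-exclusive peptides, calculate each donor's coverage as a percentage of the residues seen across all donors. Plot that against the mean abundance of those peptides and look for two clusters. Strong, nearly complete coverage means present, while patchy traces mean probably absent. Leave intermediate donors unresolved and genotype representatives, since this classification has unknown error rates. Then compare activities. If no gap appears, model activity against abundance instead.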